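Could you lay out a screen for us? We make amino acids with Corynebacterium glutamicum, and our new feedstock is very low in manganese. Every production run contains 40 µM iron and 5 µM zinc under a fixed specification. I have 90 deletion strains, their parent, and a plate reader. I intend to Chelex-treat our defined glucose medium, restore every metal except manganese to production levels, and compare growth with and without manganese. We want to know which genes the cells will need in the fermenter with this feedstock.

Your design is the right one. Restoring iron causes trouble when the aim is to find genes for manganese scarcity in general, because even 1 µM iron can rescue a sensitive mutant and hide it. But your fermenter always receives 40 µM iron. You specifically want genes needed while iron is plentiful, so a mutant rescued by that iron is a correct negative. Go ahead and omit only manganese.

1. Chelex-treat the medium and restore the other metals, including magnesium and calcium, to production levels. Use high-purity salts and clean plasticware, since iron salts can carry traces of manganese.

2. Split the batch. Leave one half without added manganese, and give the other the amount your cultures received with the old feedstock. Measure the residual manganese and check that it resembles the level expected with the new feedstock.

3. Pilot both media with the parent and, if you have one, a known sensitive mutant. If the parent barely grows, add the smallest amount of manganese that permits measurable growth, and check that the mutant's defect survives.

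4. Preculture each strain overnight in the low-manganese medium to reduce carryover. Dilute 1:100 into both media, using independent replicate cultures, with parent wells and blanks on every plate.

5. Record growth curves. For each medium, calculate R = mutant growth / parent growth from blank-corrected optical density before the plateau.

6. Select strains with R below one without manganese and closer to one with it. Strains that are equally poor in both media have a general growth defect.

7. Repeat the hits from fresh colonies, and confirm that putting the gene back restores growth.

8. Retest them in the real feedstock at production aeration, since carbon source and oxidative stress can change the phenotype.

Report the results as genes supporting growth at low manganese under your production iron and zinc levels.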